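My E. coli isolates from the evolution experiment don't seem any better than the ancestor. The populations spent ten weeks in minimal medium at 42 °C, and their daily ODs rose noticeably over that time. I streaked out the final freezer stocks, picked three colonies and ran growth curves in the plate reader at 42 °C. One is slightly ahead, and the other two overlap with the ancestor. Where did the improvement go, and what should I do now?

The improvement is probably still in your freezer. Evolved populations are mixtures, and three colonies can miss the better genotypes. It is also quite possible that the plate reader isn't measuring what you selected, since aeration, evaporation and actual temperature differ from your evolution cultures, and higher daily OD may reflect yield or shorter lag rather than faster growth. Less likely, the ODs rose because the incubator, medium or evaporation drifted.

I'd work through it in this order:

1. Compare the whole final populations, your three clones and the ancestor under the exact evolution conditions, with the same vessels, volume, dilution and transfer time. Revive populations from a generous scrape, give everything one or two transfers to acclimate, then record daily ODs in at least three replicates.

2. If the populations win but the clones don't, it was sampling. Screen 20 to 30 colonies per population, including small ones. Isolate them on minimal agar at 42 °C, since the best adapted may look unimpressive on LB at 37 °C. If none matches its population, try mixtures, as they may depend on cross-feeding.

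3. If the clones now win too, it was the assay. Stay with the original vessels, or use inner wells surrounded by water, strong shaking and matched precultures. Check the actual temperature, because half a degree matters this close to the growth limit, and compare lag and yield as well as rate.

4. If the ancestor now reaches the same high ODs as the final populations, suspect drifting conditions. Check the incubator and medium batches, and run any intermediate stocks side by side.

5. If differences remain small, compete each sample 1:1 against a neutrally marked ancestor, plating at the start and after one to three transfers. This detects advantages of a few percent that growth curves miss.

Hold off on sequencing clones until you have confirmed their phenotype, and scrape the original stocks without thawing them so that you preserve the mixture.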